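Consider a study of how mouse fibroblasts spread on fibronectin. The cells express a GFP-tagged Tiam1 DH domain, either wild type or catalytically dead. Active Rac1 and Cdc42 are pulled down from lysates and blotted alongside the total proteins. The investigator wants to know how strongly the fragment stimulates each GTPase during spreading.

Conventionally the mutant serves as the baseline, but this erases any effect the fragments share. Myosin II inhibits Dbl-family GEFs by binding their DH domains, so even a dead domain may occupy myosin and liberate the cell's own GEFs. Include cells expressing GFP alone. For each GTPase, divide the active signal by the total, then by the same ratio in GFP cells. Similar rises with equally expressed fragments suggest noncatalytic activation. Because findings vary between laboratories, check whether less myosin IIB precipitates with endogenous GEF in your fibroblasts.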